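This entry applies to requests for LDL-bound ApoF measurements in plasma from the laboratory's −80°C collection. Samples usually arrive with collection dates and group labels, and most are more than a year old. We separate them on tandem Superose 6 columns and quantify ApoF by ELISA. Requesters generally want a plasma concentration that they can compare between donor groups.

**Report the sum of the LDL and 96 kDa ApoF peaks for archived plasma.** Storage gradually shifts ApoF from the first to the second, so LDL fractions alone can miss most of it.

1. Match storage times between groups, because the shift progresses with age. Plasma frozen for two months or less needs no correction.
2. Measure lipids before filtering at 0.45 µm, because the filter removes some triglyceride.
3. Run 250–500 µL, collecting 1 mL fractions. Use cholesterol and size standards to place the peaks, since LDL may retain little ApoF.
4. Assay continuously from before LDL until after albumin to capture the released protein.
5. Total concentration times volume from valley to valley to obtain each peak's amount.
6. Add the LDL and 96 kDa amounts and divide by the volume loaded. Exclude the 470 kDa HDL-associated peak, since that separate pool appears stable.
7. Verify that overall losses are under about 10% and that fresh plasma lacks the 96 kDa peak, because validation remains sparse.
8. Mark results as reconstructed, since individual accuracy is not established.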